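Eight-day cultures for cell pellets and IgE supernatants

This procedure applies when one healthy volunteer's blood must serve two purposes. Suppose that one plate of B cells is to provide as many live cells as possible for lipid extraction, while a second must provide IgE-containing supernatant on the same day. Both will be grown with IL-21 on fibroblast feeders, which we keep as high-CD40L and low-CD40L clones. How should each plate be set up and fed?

Grow the pellet plate without IL-4, and give the IgE plate a small dose of IL-4 on low-CD40L feeders. One shared medium would shortchange one of the plates. In human blood B cells on CD40L feeders with IL-21, IL-4 reduces survival and yield, yet omitting it forfeits IgE.

1. Prepare RPMI-1640 with glutamine, 10% FBS, 55 μM 2-mercaptoethanol, 10 mM HEPES, 1 mM sodium pyruvate and 1% penicillin/streptomycin. Keep IL-4 out of this bottle, whatever mouse protocols advise, because even 1 ng/mL lowers viability.
2. Choose the feeders. The IgE plate takes the low-CD40L clone, which supports better first-week survival and expansion when IL-4 is present. The pellet plate can take either, since viability is similar without IL-4. Do not substitute an IL-4-secreting line, which can cost more than half the yield.
3. On day −1, seed about 4,000 feeders per well in 96-well plates. With the low-CD40L clone, this gives roughly twice the yield obtained from 1,000 feeders. In wells containing IL-4, the gain is smaller and comes at some cost in viability.
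4. On day 0, add 1,000 CD19+ cells per well and 10 ng/mL IL-21 to both plates. Together with CD40L, this is enough to drive expansion.
5. At the same time, add IL-4 to the IgE plate alone, starting at 0.1–1 ng/mL. On low-CD40L feeders, this gives IgE by day 8 with a reduced loss of cells.
6. On days 3 and 5, replace half the medium and replenish only IL-21. IL-4 is given just once, so the same feed serves both plates.
7. On day 8, count live and dead cells, so that both yield and viability are on record. Assay supernatant from the IL-4 plate for IgE, and send the cells from the IL-4-free plate for lipid extraction.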